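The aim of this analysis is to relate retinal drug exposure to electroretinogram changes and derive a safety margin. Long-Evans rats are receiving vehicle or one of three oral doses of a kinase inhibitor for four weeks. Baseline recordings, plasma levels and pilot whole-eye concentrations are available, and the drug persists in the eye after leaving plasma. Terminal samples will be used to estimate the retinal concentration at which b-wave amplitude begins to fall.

Exposure will be measured in briefly fixed eyes. Ocular persistence suggests melanin binding, and retina dissected fresh or thawed tends to retain pigment. For a contaminating mass fraction f and an RPE-choroid/retina ratio R, the observed value equals the true value times 1 + f(R − 1). Just 1% at a ratio of 100 would make the retina appear to tolerate twice the concentration it does.

Before necropsy, we will incubate 1 µM inhibitor with 1 mg/mL melanin for two hours and choose a solvent by recovery from the centrifuged pellet. Candidates will include ethanol:water (4:1) containing 100 mM ammonium hydroxide.

Fixation is expected to cost little drug, but support is limited, so satellite animals will each supply one fixed and one fresh eye. Retina, RPE-choroid and sclera will remain together in both. Recovery, defined as 100 × fixed/fresh concentration, will be judged against left-right variation in unfixed fluids. Stability in formaldehyde will also be tested, and unexplained losses will be resolved before proceeding.

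At euthanasia, about 10 µL of aqueous will be drawn in situ with a 30G syringe, followed by about 6 µL of vitreous by capillary through a 20G puncture 2 mm behind the limbus. Both will be frozen. Each eye will then be excised, trimmed and held in 2 mL of 10% neutral buffered formalin at room temperature for 90 minutes, long enough to firm the layers without making them brittle.

After blotting, we will remove cornea, iris-ciliary body and lens, quarter the eyecup and clear the vitreous. The retina will be freed centrally and peripherally, lifted and picked clean, with heavily contaminated pieces excluded. RPE-choroid will be peeled off without ciliary remnants. Tissues will be weighed and extracted, and reserved pieces examined histologically, since absorbance would miss consequential contamination.

Amplitude change will then be modeled against retinal concentration, with the animal as the unit. The reported margin will acknowledge that pooled recovery cannot exclude retinal loss or transfer between layers.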